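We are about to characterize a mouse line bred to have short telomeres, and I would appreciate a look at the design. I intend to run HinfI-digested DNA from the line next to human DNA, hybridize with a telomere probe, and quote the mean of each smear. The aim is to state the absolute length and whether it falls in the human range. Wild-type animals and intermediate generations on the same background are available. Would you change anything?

Add the wild-type and intermediate generations, and use them to measure and subtract the nontelomeric DNA in your fragments. Mouse HinfI fragments retain approximately 10 kb of subtelomere and human ones far less, so your line could appear to be in the human range while its repeats fall well below it.

1. Measure the digests fluorometrically and run equal amounts on one pulsed-field gel. Repeat the short samples on a constant-field 0.7% gel to catch small fragments.

2. Probe the denatured DNA. From background-corrected intensities ODᵢ at sizes Lᵢ, obtain signal I = ΣODᵢ and mean M = I/Σ(ODᵢ/Lᵢ).

3. Regress M on I across each gel's mouse lanes. The zero-signal intercept, S, is the average subtelomeric contribution. Check linearity and agreement between gels. Your own estimate matters because the 10 kb figure comes from C57BL/6 material.

4. Quote M − S with its uncertainty beside the raw mean, and compare it with corrected or sequenced human repeat lengths.

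Verify the comparison by quantitative FISH on a shared slide, and turn to nanopore sequencing if M barely exceeds S.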